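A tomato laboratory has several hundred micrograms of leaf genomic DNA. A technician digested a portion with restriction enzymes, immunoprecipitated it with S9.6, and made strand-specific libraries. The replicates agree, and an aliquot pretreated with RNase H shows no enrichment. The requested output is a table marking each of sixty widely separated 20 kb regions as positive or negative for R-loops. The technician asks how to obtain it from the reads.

An R-loop enters such a library when the antibody captures the restriction fragment carrying it. Neighboring duplex DNA comes along, so the peak widens and its edges tend to fall at restriction sites. That causes trouble when the goal is to locate the hybrid's ends. Such work calls for mung bean nuclease, which cleaves junctions and largely spares hybrids, whereas S1 can misplace the ends.

Here, however, the table asks only whether each large region contains signal. A fragment carrying a hybrid is enriched wherever the junctions lie within it, and restriction fragments are ordinarily much smaller than 20 kb. Enrichment therefore already answers the question. DNA is also plentiful, so the existing preparation is adequate.

The technician should align the reads, separate them by strand, and call peaks as usual. A region is positive if it contains a peak that appears in the replicates and disappears with RNase H. The remaining regions are scored as having no detectable signal. No new digestion is needed.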